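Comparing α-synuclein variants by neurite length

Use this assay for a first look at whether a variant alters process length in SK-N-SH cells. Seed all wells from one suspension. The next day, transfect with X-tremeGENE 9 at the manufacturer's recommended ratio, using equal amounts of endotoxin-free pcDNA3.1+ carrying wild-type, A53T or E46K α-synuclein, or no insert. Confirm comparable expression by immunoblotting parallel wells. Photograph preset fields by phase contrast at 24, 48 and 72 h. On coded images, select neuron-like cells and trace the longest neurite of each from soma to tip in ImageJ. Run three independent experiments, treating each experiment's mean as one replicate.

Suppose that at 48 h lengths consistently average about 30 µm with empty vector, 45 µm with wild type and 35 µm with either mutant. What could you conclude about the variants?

Your wild-type construct adds about 15 µm over empty vector and each mutant adds about 5 µm. The 10 µm gap spans many pixels at ordinary magnification, so tracing should resolve it.

Phase contrast includes untransfected cells, which dilutes these gains. If roughly a third of cells take up plasmid, expressing cells would average about 75 µm with wild type and 45 µm with a mutant. Dilution preserves the ranking, though. For delivery alone to explain the gap, the mutants would have to reach about a third as many cells, which is unlikely with matched plasmids and comparable blots.

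The mutants could also make cells unwell. However, reagent and DNA loads are matched, and both mutants still exceed empty vector. Explaining the gap by death would mean losing roughly two thirds of the expressing cells, which should noticeably weaken the α-synuclein signal. Milder stress could contribute, but nothing here points to it. Your existing images will show any rounding or thinning, and whether the 35 µm reflects retraction from longer neurites at 24 h.

You can conclude that wild-type α-synuclein increases longest-neurite length by about 50% at 48 h, and that A53T and E46K are less effective at comparable expression, giving about 17%. That suggests a partial loss of outgrowth-promoting activity, with the small residual gain being the least certain part. These are averages over neuron-like cells in a mixed culture, and they do not establish a mechanism. The 72 h images will help distinguish delayed growth from a lasting deficit.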